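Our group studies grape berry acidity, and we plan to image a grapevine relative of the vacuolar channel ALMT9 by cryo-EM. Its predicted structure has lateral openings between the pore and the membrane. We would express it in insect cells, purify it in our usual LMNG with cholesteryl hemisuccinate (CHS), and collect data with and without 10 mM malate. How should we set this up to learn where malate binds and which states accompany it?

A cryo-EM map averages particles together with whatever they picked up during purification, so a binding site can show an additive in place of your ligand. This happens in detergent-purified Arabidopsis ALMT9. CHS lodges in the lateral openings, called fenestrations, and its succinate groups fill malate sites at both ends of the pore. The same lipid-plugged classes come out at 0 and 10 mM malate.

The effect is unproven for your grapevine protein, but its predicted openings make a CHS-free preparation the place to start.

1. Leave CHS out of every solution, beginning with extraction. This is the choice that matters most, so check any premixed detergent stocks.
2. Solubilize in 2% dodecyl maltoside and exchange into 0.005% LMNG. Confirm by gel filtration that your homolog stays intact.
3. Prepare one sample with 10 mM malate in the final buffer and one without, and freeze them alike.
4. Refine each dataset, apply symmetry expansion, and classify repeatedly without alignment. Give both equal effort, since deeper processing may itself uncover extra states.
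5. Group the classes by what fills the pore and fenestrations. A plugged channel can have almost the same backbone as an unplugged one.
6. Examine the minority classes closely. Without CHS, the Arabidopsis channel yields narrow and wide unplugged classes in malate, yet over two thirds of its particles keep the plug. Your proportions may differ.
7. Compare the two conditions before assigning any state to malate, and don't equate an unplugged pore with a conducting one.

If you also obtain maps in CHS, look for succinate density at the equivalents of Arabidopsis R143 and R200 at the entry, and W120, Y208 and R226 at the exit. Malate elsewhere in the pore does not clear those sites. If well-resolved maps show no succinate and the conditions still match, a bilayer or voltage is a sensible next move.

For the first grapevine preparation, use plain LMNG.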